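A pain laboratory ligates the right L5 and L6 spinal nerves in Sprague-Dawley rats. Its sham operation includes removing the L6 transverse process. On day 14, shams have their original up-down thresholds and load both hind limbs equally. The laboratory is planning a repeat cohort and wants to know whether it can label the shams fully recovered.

**1. The usual approach accepts normal thresholds and stance as recovery. What is its flaw?**

Neither measures the intensity of reactions to already painful forces, so hyperalgesia in the operated-side paw can go unnoticed.

**2. What should be measured in the repeat cohort?**

Test both hind paws preoperatively and on day 14, alongside age-matched naive rats. Apply filaments from about 0.008 to 100 g five times each. Score no response as 0, slight contraction as 1, withdrawal as 2, moving away as 3, and licking or biting as 4. Integrate max(mean score − 1.2, 0) over force, always from the paw's preoperative threshold (mean score 1.2) to the top filament. Subtract the preoperative area, setting negatives to zero while also examining signed changes.

**3. What would justify the label?**

The confidence interval for the right-paw sham-naive difference must exclude a meaningful excess, judged from naive test-retest variation. A nonsignificant result in a few rats is insufficient. Evidence for lingering sham hyperalgesia is sparse and inconsistent, so each laboratory should run this comparison itself.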